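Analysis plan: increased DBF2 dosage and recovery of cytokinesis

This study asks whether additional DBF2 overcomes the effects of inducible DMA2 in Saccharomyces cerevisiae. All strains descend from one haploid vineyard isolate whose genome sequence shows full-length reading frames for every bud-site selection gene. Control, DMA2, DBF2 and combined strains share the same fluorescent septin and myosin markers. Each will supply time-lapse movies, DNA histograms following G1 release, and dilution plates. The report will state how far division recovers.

A hurried call of complete rescue from plates alone would confuse growth over days with division on schedule. The primary outcome will therefore be return of the 1C peak, supported by the movies.

Combining these assays requires extra strains when W303's truncated BUD4 has been repaired for imaging, because repaired and unrepaired cells can respond differently to one suppressor. Here the parent's bud-site selection genes, which include BUD4, are intact, and every assay uses the same derivatives. The standard four-strain comparison will proceed.

We will first establish that DMA2 induction impairs division relative to the control, and check whether additional DBF2 has an effect alone. We will then compare the combined strain with the DMA2 strain for 1C recovery and 4C accumulation through the second cycle, using independent cultures as replicates. Collars will be classed as split, cleared or persistent, with constriction recorded in its own column. Plates will be reported as evidence of proliferation. All readouts will be interpreted together, and conclusions will apply to this isolate.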